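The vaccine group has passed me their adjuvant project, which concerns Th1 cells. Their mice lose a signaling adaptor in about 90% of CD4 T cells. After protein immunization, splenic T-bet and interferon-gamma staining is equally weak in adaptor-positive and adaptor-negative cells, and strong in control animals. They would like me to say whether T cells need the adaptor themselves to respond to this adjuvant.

I need to test mutant cells among enough competent neighbors, so I will make chimeras from equal parts congenically marked mutant and wild-type marrow. After eight weeks or more, I will immunize and compare donors within each animal.

Interferon-gamma from Th1 cells reinforces T-bet, so the rare undeleted cells might be failing through cytokine shortage. That explanation is untested, but it makes the present tie inconclusive. Mutant failure beside a robust wild-type response would establish an intrinsic need. Should wild-type cells also struggle, I will use less mutant marrow.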